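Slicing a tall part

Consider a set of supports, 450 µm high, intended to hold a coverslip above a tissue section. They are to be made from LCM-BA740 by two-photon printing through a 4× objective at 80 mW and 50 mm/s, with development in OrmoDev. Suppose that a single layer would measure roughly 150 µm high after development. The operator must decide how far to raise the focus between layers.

Three or four layers might seem sufficient. Under these conditions, however, the height of an isolated layer is about five times the usable spacing. Supports sliced that coarsely come out of the developer short or deformed, or are lost altogether. The probable cause is that adjacent layers overlap too little to stay together.

Set the spacing to 30 µm or less, which here means about fifteen layers at the least. At 80 mW and 50–200 mm/s, this keeps blocks a few hundred micrometres tall intact without further tightening. Increasing the power is no substitute, as it does not rescue a widely spaced stack.

Judge the dimensions on a developed multilayer block. View it from the side, record its shape, and divide its height by the intended 450 µm. Both higher power and closer layers add height, so the finest slicing may overshoot. Time is better saved by scanning faster and confirming that blocks survive at the new speed.

Make the supports at the widest spacing, up to 30 µm, that yields intact blocks close to 450 µm.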